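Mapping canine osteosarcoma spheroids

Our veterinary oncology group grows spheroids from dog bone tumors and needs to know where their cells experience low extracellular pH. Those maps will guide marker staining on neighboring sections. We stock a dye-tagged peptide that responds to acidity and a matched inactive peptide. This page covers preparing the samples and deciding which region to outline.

People usually assume that a membrane-binding peptide will mostly stain the outside. After a long incubation that expectation can be backward, probably because acid-inserted peptide is retained and keeps accumulating.

1. Select spheroids of roughly 500 µm or more with minimal necrosis, because size permits acidification and dead tissue disturbs labeling.
2. Incubate them intact with 2 µM pH-low insertion peptide (pHLIP) variant 3 for 24 hours. This time lets retention outweigh slow entry.
3. Give parallel spheroids non-inserting K-pHLIP to reveal nonspecific binding.
4. Wash, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections, since off-center cuts can miss the core.
5. Graph background-subtracted intensity in 20 µm depth bins to resolve three zones. Expect a moderate rim, a dip near 50-100 µm, and a much brighter core.
6. Outline the inner region where only pHLIP rises, because rim staining shared with the control suggests adsorption.

These expectations come from a single colorectal line. If canine cores are dim, vary incubation time and spheroid size to separate poor delivery from weak acidification.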